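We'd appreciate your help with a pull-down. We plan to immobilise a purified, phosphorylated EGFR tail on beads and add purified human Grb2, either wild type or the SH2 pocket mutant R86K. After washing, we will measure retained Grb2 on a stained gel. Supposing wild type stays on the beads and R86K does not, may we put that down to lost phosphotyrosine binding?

Yes. Pocket mutants become hard to interpret when the readout is activity and the SH2 domain also activates a kinase by touching it, as in Fes. Grb2 is an adaptor with no catalytic domain, and you are measuring association between purified proteins directly.

Use equal inputs of soluble wild type and R86K, wash the samples identically, and include beads carrying the unphosphorylated tail. If only wild type is retained, and only by the phosphorylated tail, report that the association requires the SH2 phosphotyrosine pocket.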